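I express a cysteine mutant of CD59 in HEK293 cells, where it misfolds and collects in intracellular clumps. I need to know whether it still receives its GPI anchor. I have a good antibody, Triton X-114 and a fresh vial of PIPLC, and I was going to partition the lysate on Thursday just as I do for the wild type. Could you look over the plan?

Denature before you partition. Clumping probably buries the lipid, so anchored CD59 could stay aqueous and look unanchored. Mix lysate 1:1 with 6 M guanidine hydrochloride for 45 minutes at room temperature. Dilute to about 0.5 M with Triton X-114 buffer, separate at 37°C, and remove the aqueous layer thoroughly. PIPLC can fail at 0.5 M, so dilute the detergent layer twelvefold before digesting with and without enzyme. Separate again and look for enzyme-dependent loss from detergent. These conditions are only starting points, so confirm that an endogenous anchored protein shifts too.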